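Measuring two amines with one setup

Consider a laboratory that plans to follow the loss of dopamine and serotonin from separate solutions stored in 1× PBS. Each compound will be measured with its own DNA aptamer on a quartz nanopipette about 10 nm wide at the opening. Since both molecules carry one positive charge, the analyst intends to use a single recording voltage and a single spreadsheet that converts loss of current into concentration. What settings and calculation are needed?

One voltage will serve, but each sensor needs its own signed calibration. Both respond when the pipette is positive relative to the bath, the polarity that passes less current. There, dopamine makes the current fall, whereas serotonin makes it climb. A spreadsheet that recognizes only losses would miss the serotonin signal, and recording only the larger current at negative bias risks missing both.

Acquire complete current–voltage curves between −0.5 and +0.5 V. For each pipette, average replicate buffer readings at +0.5 V to obtain B, measure the current S at that voltage in each standard, and plot (S − B)/B against log concentration, keeping the sign. Compare the changes with buffer drift and with a pipette bearing scrambled DNA.

Locate each working range with a wide dilution series. The dopamine sensor is already saturated near 1 nM, about a tenth below its blank, so stronger solutions will read alike until diluted.

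Dilute each stored sample into its sensor's range and read it at +0.5 V against that sensor's own curve.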